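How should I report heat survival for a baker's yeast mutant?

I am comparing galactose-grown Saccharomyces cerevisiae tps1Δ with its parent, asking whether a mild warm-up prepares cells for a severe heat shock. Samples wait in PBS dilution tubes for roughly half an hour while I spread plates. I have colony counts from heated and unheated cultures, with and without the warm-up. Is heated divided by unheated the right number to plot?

Only once you know that the wait is harmless. Trehalose-deficient Candida albicans can lose viability in PBS within 20 minutes, apparently through hypoosmotic shock. That does not establish the same for your yeast, but it justifies checking.

Your ratio equals true survival multiplied by d(heated)/d(unheated), where d is the fraction surviving dilution. If heat injury halved d, you would report half the real survival. The warm-up could alter d too, imitating or masking acquired tolerance even with excellent replicates.

Take both strains through all four treatments, and split each sample among PBS, fresh growth medium and sterile 1 M sorbitol. Hold for your longest bench time, plate, and divide each count by its growth medium counterpart.

If PBS recovery is unaffected throughout, plot your ratio. Otherwise, repeat the experiment using sorbitol for all washes and dilutions of both strains, provided it gave good recovery, and plate promptly. Use marker-matched prototrophs, and pick a heat exposure for each strain that leaves room for survival to move either way.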